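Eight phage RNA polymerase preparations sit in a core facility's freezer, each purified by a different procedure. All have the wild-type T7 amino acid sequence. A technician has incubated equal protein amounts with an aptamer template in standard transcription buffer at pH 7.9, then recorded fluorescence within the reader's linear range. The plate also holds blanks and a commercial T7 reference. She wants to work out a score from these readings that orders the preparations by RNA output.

Write fluorescence as F = B + kAf(pH), where B is background, k is signal per unit RNA, A is peak output, and f is the fraction attained at that pH.

Subtracting B and dividing by the reference cancels k, but f cancels only if the enzymes share it. Genome-mined polymerases may not: some peak near pH 6.5 and need testing there before ranking.

These preparations are all wild-type T7, so f cancels, leaving (F − B)/(F_ref − B) = A/A_ref. She should rank by this ordinary ratio, using her existing pH 7.9 readings.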